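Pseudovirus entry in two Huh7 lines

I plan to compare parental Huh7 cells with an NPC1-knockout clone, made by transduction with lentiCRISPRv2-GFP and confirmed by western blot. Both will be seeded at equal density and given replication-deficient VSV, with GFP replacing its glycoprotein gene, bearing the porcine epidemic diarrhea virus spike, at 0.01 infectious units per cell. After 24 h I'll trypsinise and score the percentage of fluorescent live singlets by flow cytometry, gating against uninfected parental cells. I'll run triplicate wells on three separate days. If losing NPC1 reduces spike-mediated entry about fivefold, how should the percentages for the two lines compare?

Your final number counts green cells, so it helps to trace every source of green. The intended route runs from spike-mediated entry through VSV transcription to GFP. Without its glycoprotein gene the virus cannot spread, so at 0.01 infectious units per cell, assuming that titre applies to Huh7, about 1% of parental cells should light up. A fivefold entry defect would give about 0.2% in the knockout.

There is a second source, though. The lentiCRISPRv2-GFP vector integrates and expresses GFP constitutively alongside Cas9, so every descendant of your clone should carry it. That GFP stays inside the cells through trypsinisation, passes the live and singlet gates, and appears in the same channel as the viral reporter. Your threshold comes from uninfected parental cells, which have none, so uninfected knockout cells will score positive. Silencing would have to be almost complete to save the comparison, since even 1% residual green cells would be five times your expected signal.

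Losing NPC1 might also alter VSV expression or GFP accumulation after entry. That would have to push many infected cells below the threshold to matter, which is unlikely given the strong reporter and VSV's general independence from NPC1. A VSV-G-coated control would check it.

I would expect roughly 1% positive in the parental line and most, possibly nearly 100%, in the knockout, with or without virus. It would look like a huge increase in entry. Run uninfected knockout cells through the cytometer first, then switch to a red or luciferase reporter, or use a knockout without GFP. Subtracting background won't recover 0.2%, and a higher GFP gate would work only if infected cells proved clearly brighter than the entire uninfected clone. With a separate reporter colour and each line gated on its own mock, you should see about 1% versus 0.2%.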